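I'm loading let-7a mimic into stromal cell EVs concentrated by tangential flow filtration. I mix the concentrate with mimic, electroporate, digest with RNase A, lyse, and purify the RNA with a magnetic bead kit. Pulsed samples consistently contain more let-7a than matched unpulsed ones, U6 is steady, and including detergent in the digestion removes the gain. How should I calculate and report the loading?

Antibody-coated capture beads can hold mimic through washing and RNase, masking loading unless they are first blocked with poly(A). Your EVs are pulsed free in solution, and your only beads arrive after digestion and lysis, so that background cannot arise. Keep your protocol, and skip carrier, which may depress measured loading in free EVs. Report the usual fold enrichment, E_let-7a^ΔCt_let-7a divided by E_U6^ΔCt_U6, where E is amplification per cycle and ΔCt is unpulsed minus pulsed. Present the detergent control alongside it as support for encapsulation.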